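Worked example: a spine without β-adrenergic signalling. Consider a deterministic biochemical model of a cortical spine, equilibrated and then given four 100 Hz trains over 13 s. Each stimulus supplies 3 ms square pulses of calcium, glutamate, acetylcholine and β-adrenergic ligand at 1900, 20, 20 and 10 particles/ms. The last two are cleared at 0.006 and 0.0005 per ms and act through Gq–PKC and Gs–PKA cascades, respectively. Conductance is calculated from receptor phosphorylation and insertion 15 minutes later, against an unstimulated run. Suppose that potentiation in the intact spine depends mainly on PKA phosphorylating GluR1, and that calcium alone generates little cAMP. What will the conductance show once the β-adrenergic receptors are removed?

During each train, the altered spine still receives calcium, glutamate and acetylcholine every 10 ms. Calcium binds calmodulin and Gq signalling activates PKC, but the β-adrenergic ligand finds no receptor. Gs stays quiet and, since calcium alone makes little cAMP, PKA stays near rest. Over the following minutes, GluR1 therefore misses the phosphorylation that would have driven its insertion.

Could the assumed 3 ms delivery decide the outcome? Each pulse supplies 60 particles of acetylcholine and 30 of β-adrenergic ligand, which linger for about 170 ms and 2 s, respectively. Both lifetimes far exceed the pulse width and spacing, so the receptors experience a pool that builds through the train. Delivering the same doses over 1 or 10 ms would barely alter it. Delivery would have to stretch towards those lifetimes to matter.

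The spine also keeps its other routes to plasticity. CaMKII and PKC can raise GluR1 channel conductance, while PKC can promote GluR2 removal if the model includes that step. These may leave a residual change at 15 minutes, but they pull in opposite directions, and rescuing the response would require them to supply the potentiation that you have attributed mainly to PKA.

Expect potentiation to be largely or wholly lost, with conductance near that of the unstimulated run. Any small remaining increase or depression depends on the balance of those other routes. Equilibrate both runs without the receptors so that they share a baseline.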